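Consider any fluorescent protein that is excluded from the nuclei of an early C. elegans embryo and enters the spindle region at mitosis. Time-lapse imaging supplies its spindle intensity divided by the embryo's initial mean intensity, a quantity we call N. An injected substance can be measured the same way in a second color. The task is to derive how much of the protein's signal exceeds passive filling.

A quick division by size-matched dextran would understate the answer. After filling, write N_protein = P × E and N_tracer = P × f, where P is the shared passive level and E and f are enrichments. Division leaves E/f, so equal enrichments vanish.

Dextran gathers in this region, making f exceed one, and resizing it is unlikely to help. Polyethylene glycol (PEG) does not gather, so inject labeled PEG and estimate E = N_protein/N_PEG at its plateau. This contrast rests on little evidence, so first confirm that PEG alone ends up about equally bright in spindle and cytoplasm.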